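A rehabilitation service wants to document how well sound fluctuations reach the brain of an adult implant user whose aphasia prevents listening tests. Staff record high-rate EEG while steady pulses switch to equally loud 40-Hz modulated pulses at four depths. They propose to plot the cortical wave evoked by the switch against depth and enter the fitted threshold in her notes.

**Why might that threshold mislead?** Implant users usually lose the change response below full depth despite continued encoding, which inflates the estimate or leaves it undefined.

**What should staff measure instead?** They should interpolate across pulse artifacts, then test the modulated segments for a 40-Hz steady-state response using Hotelling's T². The shallowest significant depth bounds her encoding threshold from above, without establishing perception.

**What must they confirm first?** The response must be neural. They should record full-depth modulation at 34, 37, 40 and 43 Hz and regress unwrapped phase lag in degrees on frequency. Slope/360 should be 0.030–0.050 seconds, while nearly zero indicates artifact.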